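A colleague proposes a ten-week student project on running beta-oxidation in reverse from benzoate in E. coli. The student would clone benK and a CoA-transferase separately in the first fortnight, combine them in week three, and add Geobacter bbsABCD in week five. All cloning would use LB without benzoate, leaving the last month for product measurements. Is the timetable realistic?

The first fortnight is fine, but week three needs changing. Under these conditions BenK and the transferase, though clonable singly, yield no correct clones together, so the student could be stuck there for the term. The larger plasmid containing bbsABCD can be built, probably because its enzymes consume benzoyl-CoA and return free CoA.

Merge the two assembly stages, joining all three parts in week three. Spend week five screening out inactive mutants by sequencing, assaying thioester formation and confirming greater benzoate sensitivity than in a control without BenK. With that revision, I would approve the schedule.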